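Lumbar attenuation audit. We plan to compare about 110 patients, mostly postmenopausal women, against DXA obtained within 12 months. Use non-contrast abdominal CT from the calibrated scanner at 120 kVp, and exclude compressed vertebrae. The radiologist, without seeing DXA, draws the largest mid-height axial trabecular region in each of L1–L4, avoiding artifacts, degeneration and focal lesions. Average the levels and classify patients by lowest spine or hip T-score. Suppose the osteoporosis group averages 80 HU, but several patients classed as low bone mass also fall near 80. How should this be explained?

I first ask whether the CT readings could be misleading. Contrast, tube voltage and compression are controlled, and averaging four levels dampens local irregularities. A large mid-height region could include the basivertebral vein, but I would expect only a small shift, shared by both groups. The interval between scans also seems minor: typical bone loss of roughly 1–2% a year would move only borderline patients across a category.

Next I consider the reference. DXA measures projected density, including cortex, posterior elements, osteophytes and overlying aortic calcification, while this CT region samples trabecular bone and marrow. In older women, degeneration can raise the spine T-score enough to conceal osteoporosis. Using the lowest spine or hip score limits this, although someone with an inflated spine reading and a hip score of −2.2 would still be classed as low bone mass. That could explain some cases, but I cannot assume it explains them all.

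Then I look at the spread. If the low bone mass group averages roughly 110–120 HU with a standard deviation of roughly 30, about one in ten to one in six would fall at or below 80.

I would therefore explain this as expected overlap between related but different measurements, with a continuous T-score divided at −2.5. These patients probably do have low vertebral trabecular density, and DXA may understate it in some. I would report the distributions, check their proximity to −2.5, and review their spine images and fracture histories. A group mean of 80 HU is not a diagnostic threshold, so I would not reclassify them on that basis.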